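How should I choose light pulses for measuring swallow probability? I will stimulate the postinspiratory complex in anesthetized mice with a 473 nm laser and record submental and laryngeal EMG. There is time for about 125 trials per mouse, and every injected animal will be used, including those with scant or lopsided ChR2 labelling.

Best answer. In some of your animals, the stimulus will reach only a piece of a network that runs a fixed sequence. A fully triggered sequence keeps its own time, whereas a partly engaged network may just follow the stimulus. With one long pulse the two can look alike, and your poorly labelled mice would get inflated swallow probabilities.

Early evidence at this site says that sparse, uneven ChR2 can activate both muscle groups, with the laryngeal peak abnormally early and the bursts contained by the pulse. Choose pulses that expose this by running 25 each at 40, 80, 120, 160 and 200 ms, across the respiratory cycle.

Take normal peak order from water swallows, and regress burst duration on pulse duration for each mouse and pattern. Swallows peak submentally first, outlast the short pulses and have almost no slope. Larynx-first pairs with a positive slope need a fourth scoring category, alongside swallow, laryngeal activation and no response.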